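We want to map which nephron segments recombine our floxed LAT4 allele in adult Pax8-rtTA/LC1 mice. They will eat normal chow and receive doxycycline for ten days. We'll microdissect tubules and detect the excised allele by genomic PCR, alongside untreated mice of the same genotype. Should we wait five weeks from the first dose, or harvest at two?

Best answer: Leaky Cre is the usual worry, but your untreated mice will reveal that.

Sampling soon after a shutdown also raises the possibility of leftover activity, which misleads whenever the readout responds to it. A binding motif mutated to be inert can still block a protein it is tethered to, probably because the tether keeps it so close. Likewise, LAT4 lingers in cortex for weeks after its mRNA falls, making early transport defects look too mild. Functional studies therefore call for about five weeks, a booster, a cortical blot and a high-protein challenge.

You, however, are measuring DNA. Most cortical LAT4 will still be there at two weeks, but no amount of it can restore an excised allele. Keep the normal chow, harvest at two weeks and run your PCR.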